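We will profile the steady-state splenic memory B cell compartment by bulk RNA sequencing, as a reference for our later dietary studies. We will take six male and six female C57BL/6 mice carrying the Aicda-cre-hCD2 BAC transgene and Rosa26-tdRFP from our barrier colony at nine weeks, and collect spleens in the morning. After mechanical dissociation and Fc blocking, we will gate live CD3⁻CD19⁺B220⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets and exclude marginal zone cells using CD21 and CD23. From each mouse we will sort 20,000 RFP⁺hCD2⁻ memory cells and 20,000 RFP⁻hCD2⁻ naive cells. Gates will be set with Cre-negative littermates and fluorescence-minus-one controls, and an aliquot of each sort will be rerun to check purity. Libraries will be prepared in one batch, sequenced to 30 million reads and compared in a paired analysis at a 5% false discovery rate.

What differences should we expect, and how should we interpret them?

If the RFP⁺ cells are memory cells, I would expect a largely shared resting B cell program, with more Cd80, Pdcd1lg2, Nt5e, Zbtb32 and switched heavy-chain transcripts, and less Ighd and Fcer2a. Germinal center cells, plasma cells and marginal zone cells are unlikely to dominate the contrast given your exclusions, and pairing with one library batch controls the main technical variation.

However, nothing in the sort identifies memory except RFP, which records only that a cell or its ancestor once made enough Cre. Naive follicular cells are also CD38⁺GL7⁻ and hCD2⁻. Brief Aicda expression during development, or leakage from the BAC transgene, would mark them permanently without any antigen response. Excluding CD93⁺ cells removes those that are immature now, but keeps their mature descendants. Cre-negative littermates cannot reveal this labeling, and rerunning the sort will only confirm that the cells are red.

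This matters especially in unimmunized, nine-week-old barrier mice, where true memory is scarce. If 2% of naive cells were marked and memory made up 0.5% of the gate, about four in five sorted cells would be naive. Results on such developmental labeling differ between laboratories, and I do not know the rate in your colony, but a small one would suffice. The true memory minority could still produce significant differences in the expected genes, making a diluted profile look convincing. A later dietary effect might then reflect only a change in the mixture.

Before committing the cohort, stain two or three age-matched reporter mice, comparing RFP frequency in immature marrow and transitional splenic B cells with that in your gate, and examining IgD, CD73, CD80 and PD-L2. If precursors are essentially unlabeled and most RFP⁺ cells show memory features, proceed. Otherwise, require IgD loss or a memory marker alongside RFP, accepting that the reference will omit some unswitched memory cells.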